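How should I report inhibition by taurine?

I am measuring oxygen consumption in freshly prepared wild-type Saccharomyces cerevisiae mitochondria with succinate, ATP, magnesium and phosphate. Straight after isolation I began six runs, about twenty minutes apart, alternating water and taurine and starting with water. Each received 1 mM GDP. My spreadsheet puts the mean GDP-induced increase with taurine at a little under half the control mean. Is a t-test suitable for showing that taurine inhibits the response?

Plot the individual increases in run order before testing anything. The first GDP trace from a fresh preparation can reach about 2.3 times baseline, while subsequent ones reach only about 1.25 times and stay there for hours. That makes the first increment roughly five times the others. In relative units, your controls could average (5 + 1 + 1)/3 against taurine's 1, giving nearly 60% apparent inhibition from an inert compound. Neither alternation nor randomization fixes this within a preparation, because only one group gets that trace.

Looking at your data without run one is a useful exploratory check. For a reportable answer, repeat the experiment, deciding beforehand to present an initial untreated GDP trace separately. From 15–30 minutes later, run water controls until two in a row give the same increase over their own baselines, within normal repeatability. Then interleave water and taurine in balanced order and compare only those runs. Base replication on their scatter, and end with water.

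This behavior is documented for just one strain in one laboratory, so let your controls establish that the response has settled.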